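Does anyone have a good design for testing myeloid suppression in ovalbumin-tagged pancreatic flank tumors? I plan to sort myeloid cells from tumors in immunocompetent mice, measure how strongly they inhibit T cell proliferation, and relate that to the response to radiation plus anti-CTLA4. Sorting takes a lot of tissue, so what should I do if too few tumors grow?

The usual first move is to inoculate extra mice and keep whichever grow tumors. That costs animals and selects for grafts that escaped rejection.

If take really is poor, try a single 200 µg intraperitoneal injection of validated depleting anti-CD8 when you implant 2.5–5 million cells. There is an antigen-tagged pancreatic line for which this yields tumors in every recipient, with CD8 cells back after three weeks or so. Check yours against isotype, bleeding around day 3 and then weekly. Use it if take rises and CD8 counts dip, then nearly normalize before your start. Otherwise, rework the antibody, dose or wait.

Your biggest danger is blaming myeloid cells for resistance you introduced. In some models, briefly blocking immunity at implantation prevents your combination from curing. CD40L blockade does so with normal-looking tumor sizes and antigen-specific counts, while eliminating CD103-positive tumor-specific CD8 cells. For therapy three weeks after anti-CD8, failure is a concern still awaiting evidence.

Alongside any depleted mice, treat undepleted ones at a similar tumor size, and run both your suppression assay and a tetramer/CD103 stain on tumors from each group.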